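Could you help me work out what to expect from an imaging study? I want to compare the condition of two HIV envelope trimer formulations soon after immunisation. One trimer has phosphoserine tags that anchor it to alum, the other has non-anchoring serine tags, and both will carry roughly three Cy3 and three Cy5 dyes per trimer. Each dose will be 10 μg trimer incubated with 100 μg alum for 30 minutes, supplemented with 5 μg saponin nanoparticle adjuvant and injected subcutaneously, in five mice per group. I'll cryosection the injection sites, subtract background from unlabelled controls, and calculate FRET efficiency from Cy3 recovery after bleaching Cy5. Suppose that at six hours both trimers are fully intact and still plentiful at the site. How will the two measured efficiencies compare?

The two efficiencies should be about the same, with both close to the value for intact trimer with that labelling.

Transfer between Cy3 and Cy5 is half-maximal at roughly 5 to 6 nm and falls with the sixth power of distance. Your signal therefore comes mainly from dyes on the same trimer. If both proteins are intact and similarly labelled, those distances will be alike, whichever tag they carry. Acceptor photobleaching also gives a ratio, one minus the Cy3 intensity before bleaching divided by that after, so having more antigen at one site does not itself raise the efficiency.

The anchored trimers could in principle sit close enough on alum to transfer energy to their neighbours, which would inflate that group's value. Your loading is too sparse for this to contribute much. Ten micrograms is roughly 2 × 10^13 trimers, and 100 μg of aluminium hydroxide, at a nominal few hundred square metres per gram, offers roughly 3 × 10^16 nm². That gives about 1,500 nm² per trimer, or a typical spacing near 40 nm for a protein about 12 to 15 nm across. Even if aggregation left only a third of the surface accessible, the spacing would exceed 20 nm. Dyes 10 nm apart transfer only about 2 to 3% of their energy, so occasional close neighbours should add little to the transfer within each molecule.

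Expect overlapping efficiencies in the two groups of five mice, although the anchored trimer may be brighter and more tightly localised to the alum. The absolute efficiency depends on where the dyes attach and cannot be predicted from their number alone. With plenty of signal above background in both groups, matching values at the intact level would correctly indicate that both formulations are still intact at six hours.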